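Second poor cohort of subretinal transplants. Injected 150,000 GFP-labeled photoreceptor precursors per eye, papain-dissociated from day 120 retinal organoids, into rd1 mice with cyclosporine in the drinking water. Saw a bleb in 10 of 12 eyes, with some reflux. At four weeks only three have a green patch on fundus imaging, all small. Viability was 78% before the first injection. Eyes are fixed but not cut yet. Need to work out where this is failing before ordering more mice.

My best bet is cell loss at delivery, with rejection next. Section the eyes before ordering mice, because fundus imaging can miss grafts.

Cut serially through the injection sites of all three positive eyes and several negatives. Stain for GFP, human nuclear antigen and CRX, with Iba1 and CD3 on adjacent sections. Macrophages autofluoresce, so require human nuclei before calling anything graft.

Vitreous or choroidal cells indicate misplacement, while an empty, quiet site suggests reflux. Lower the pressure with a corneal puncture, inject 1 µl slowly through a longer tunnel and wait 30 to 60 seconds before withdrawing.

T cells around graft remnants suggest rejection. Cyclosporine intake from water is erratic, so measure blood levels and switch to daily injections or, better, immunodeficient rd1 mice.

The cells may also be dying early, since 78% is marginal and probably fell during the session. Do a mock run, measuring count and viability through the needle at the start and end. Shorten the papain, include DNase and prepare smaller batches, aiming above 85%.

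If you find plenty of human cells without GFP, the problem is reporter silencing.

Empty sites at four weeks can't exclude completed rejection, so next run a small pilot with immediate OCT and harvests at day three and week four. Early absence means delivery or viability, while later loss favors rejection.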